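A negative reaction rate might suggest an enzyme running backwards. When a slow enzyme is followed by the fading fluorescence of NADPH, however, the inhibitor indomethacin both shrinks the slope and dims the light, and enzyme-free blanks can fade faster than reactions. Reliable rates require measuring the product directly.

Brighter yeast can be equally deceptive. Mating pheromone raises fluorescent reporter protein per cell even from promoters that it does not regulate. The mechanism is unknown, and specific induction needs confirming by mRNA. These cases share a logic rather than a mechanism: the treatment has its own route to the signal.

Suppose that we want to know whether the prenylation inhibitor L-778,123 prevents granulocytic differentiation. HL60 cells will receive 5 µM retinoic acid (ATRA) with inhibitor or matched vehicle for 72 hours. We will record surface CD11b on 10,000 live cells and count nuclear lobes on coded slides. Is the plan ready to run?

Both measurements lie several cellular operations downstream of the program being tested. Wherever a treatment can disturb such operations, the result mixes its effect on the process with its effect on the display.

Here the inhibitor corresponds to indomethacin or pheromone, and staining to fluorescence. The error runs downward, probably because carrying CD11b to the membrane requires prenylated proteins. As a separate fact, this compound nearly abolishes nuclear segmentation. Two apparently independent assays would thus agree on a block while granulocytic genes were strongly induced.

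The plan needs revising. Add untreated and compound-only cultures, and decide from Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, after checking reference stability. Duplicate both ATRA arms and remove both agents at 24 hours, which lets surface markers and respiratory burst develop despite unlobulated nuclei. Declare a block only if transcript induction also fails in viable cells.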